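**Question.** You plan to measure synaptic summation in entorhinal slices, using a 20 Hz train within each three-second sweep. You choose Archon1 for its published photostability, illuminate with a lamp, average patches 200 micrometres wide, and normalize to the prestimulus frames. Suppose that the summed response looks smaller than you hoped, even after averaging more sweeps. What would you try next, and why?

**Model answer.** The measurement pools all the light from a region but credits it to one molecule. Whenever other substances share a wavelength, their behaviour is mistaken for the target's, and repetition cannot remove the error. Similarly, bacterial spores lacking dipicolinic acid can seem well supplied with it, because other material absorbs the ultraviolet light used to measure it.

Here the additional contributor is probably fading tissue autofluorescence. A sinking baseline would cancel part of the rising response and make summation look weak.

I would measure drift next, since photostability in laser-lit cells does not predict it in lamp-lit slices. The sparse evidence suggests that Archon1 recordings lose several percent in three seconds, potentially twice the evoked signal. In every field I would collect matching sweeps without the train, subtract them, and divide by resting fluorescence. Unlabelled slices would test the background explanation. Before interpreting summation, I would require the correction to flatten an independent unstimulated sweep.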